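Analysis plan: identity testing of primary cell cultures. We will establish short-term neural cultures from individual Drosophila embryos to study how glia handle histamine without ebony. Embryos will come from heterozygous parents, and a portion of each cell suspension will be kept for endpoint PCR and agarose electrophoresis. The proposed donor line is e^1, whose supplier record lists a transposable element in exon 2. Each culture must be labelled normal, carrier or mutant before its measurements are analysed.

Choice of donor. We will derive the cultures from e^11. The element recorded for e^1 is an unreliable marker, since homozygotes can produce an approximately normal amplicon across its stated position. A flanking test would then mislabel about three cultures in four, and cells have no body colour to expose the mistake. An added element primer would at best make mutant cultures resemble carriers. By contrast, e^11 has a deletion of about 500 bp that ordinary PCR resolves.

Assay design. We will tile the gene with overlapping amplicons, using homozygous e^11 and wild-type adults, and sequence the product that is shorter in the mutant. Primers will sit outside both breakpoints. A single 880 bp band will define a normal culture, a single band near 380 bp a mutant, and both bands a carrier. Blank lanes will be repeated.

Validation. Donors will be outcrossed to the control background for about six generations. Embryos from homozygous mutant and wild-type parents crossed together will provide known carriers. Their suspensions must show both bands at our working cell input, because the smaller product can outcompete the larger. Experimental cultures should approach a 1:2:1 ratio, and a marked departure will prompt a review of the calls.

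Gene product. Loss of Ebony will be checked by western blot of donor adults. Transcript abundance will not be an acceptance criterion, since e^11 can have elevated mRNA with no detectable protein. Key histamine findings will be confirmed by RNAi, as they might be specific to the allele.

Contingency. Evidence on e^1 is inconsistent across laboratories, and its lesion is unresolved. Should it be required, we will first amplify the recorded site from dark homozygous adults. If the band is of wild-type size, we will sequence both parental stocks, select a tightly linked polymorphism, and validate that marker on known genotypes before labelling any culture.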